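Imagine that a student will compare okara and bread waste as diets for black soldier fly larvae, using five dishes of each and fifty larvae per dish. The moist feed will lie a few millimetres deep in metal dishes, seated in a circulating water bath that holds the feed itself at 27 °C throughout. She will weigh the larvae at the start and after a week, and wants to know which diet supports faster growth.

A growth difference can be written as a feed contribution plus a contribution from unequal temperatures. In bulk boxes the latter needs attention, because feeds can heat very differently midweek and still finish alike. Here the bath holds both feeds at 27 °C, so the temperature difference is zero and its contribution vanishes.

The ordinary estimate therefore applies. For each dish, calculate (final mean weight − initial mean weight)/7. Compare the two sets of five daily gains with a t-test, and credit a clear difference to the diets.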